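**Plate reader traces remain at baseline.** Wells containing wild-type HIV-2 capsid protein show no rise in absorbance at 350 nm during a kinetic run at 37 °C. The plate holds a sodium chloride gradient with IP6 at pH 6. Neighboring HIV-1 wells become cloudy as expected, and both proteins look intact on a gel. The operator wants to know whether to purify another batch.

Flat traces arise when subunits never join into particles large enough to scatter appreciably. Healthy HIV-2 protein can behave this way in NaCl, including 3 M with IP6. A chloride gradient simply offers the same unsuitable anion in every well, and HIV-1 controls conceal the problem because they tolerate it.

**Change the buffer before replacing the protein.** Prepare wells to contain 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, pH 7.0, after all additions. Dispense protein to 200 µM just before reading, and subtract protein-free wells. The signal should climb within minutes. If it rises before the first read, try about 0.7 M glutamate.

**Do not carry over pH 6.** Although it suits HIV-1 cones, HIV-2 makes mainly spheres there. Neutral pH supplies cones and tubes.

**Verify the fix.** Reports from different labs conflict, so retain a few NaCl wells at pH 7.0 to test the anion effect with your batch. Examine a cloudy well by negative-stain microscopy, because aggregation also raises absorbance.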